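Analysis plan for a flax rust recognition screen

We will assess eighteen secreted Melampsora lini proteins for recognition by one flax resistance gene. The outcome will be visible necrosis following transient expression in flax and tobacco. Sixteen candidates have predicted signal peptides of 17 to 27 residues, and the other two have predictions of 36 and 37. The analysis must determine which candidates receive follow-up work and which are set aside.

Decisions will be made per candidate, using all of its constructs together. In these hosts, an authentic flax rust effector can produce strong necrosis at full length but little or none without its predicted signal peptide. In flax, another can produce a response only without the peptide. A screen limited to either design therefore risks false rejections.

We will obtain complete coding sequences and express all eighteen candidates in both full-length and predicted mature form. The two predictions that exceed the customary 15–30 residues will also be represented by deletions of 20, 26 and 32 residues and by a second predictor's boundary. Intermediate deletions can give strong necrosis in tobacco where the predicted mature form gives none, although the vector may contribute to that contrast. We will accordingly use one 35S vector throughout. Truncations will carry an in-frame start codon and retain the stop codon.

Agrobacterium will be adjusted to OD600 1.0 in 10 mM MgCl2, 10 mM MES pH 5.6 and 200 μM acetosyringone. Flax carrying and lacking the resistance gene will be scored 8–10 days after infiltration. Tobacco will receive 1:1 mixtures of candidate and resistance-gene cultures, with each component also tested alone, and will be scored at 5 days.

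Scores will be reported separately for each construct and host, because averaging active and inactive forms would obscure recognition. Where a boundary is suspect, the inactive truncation will be infiltrated again next to the closest active construct. A persistent difference will be attributed to the truncation and will not count against the candidate.

A candidate with only one form tested and no response will remain pending until its set is complete. We will set aside candidates whose planned forms are all negative, and follow up every candidate with resistance-gene-dependent necrosis from at least one form.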